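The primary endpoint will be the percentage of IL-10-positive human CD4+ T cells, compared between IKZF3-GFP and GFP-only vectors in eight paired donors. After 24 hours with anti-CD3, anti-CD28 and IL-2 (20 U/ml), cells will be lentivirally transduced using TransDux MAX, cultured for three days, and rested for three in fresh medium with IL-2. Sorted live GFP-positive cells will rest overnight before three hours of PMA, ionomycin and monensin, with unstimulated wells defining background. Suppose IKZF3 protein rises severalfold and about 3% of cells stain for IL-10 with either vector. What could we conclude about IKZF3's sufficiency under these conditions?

If this negative result were wrong, the likeliest hidden cause would be that transduction and sorting had left both groups unable to make cytokines. GFP, viability and IKZF3 staining could all look fine, and unstimulated wells would not reveal it. However, your cells have several days to recover, PMA and ionomycin bypass the receptor, and 3% above background is an ordinary IL-10 response for cultured human CD4+ cells. A shutdown severe enough to hide substantial induction should also have largely erased that response. Co-staining for IFN-γ or TNF would document competence cheaply, but I would expect it to pass.

The other blind spot is that abundant IKZF3 might be inactive, for example if a GFP fusion impaired it. That is unlikely with a sequence-verified, full-length protein expressed separately from GFP.

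You could conclude that raising IKZF3 severalfold is not sufficient to increase the frequency of IL-10-producing cells in preactivated human CD4+ T cells under this culture and restimulation protocol. Give the confidence interval for the paired difference to show how large an effect you exclude. IKZF3 could still be necessary for IL-10 expression, or promote it with cofactors or signals absent here.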